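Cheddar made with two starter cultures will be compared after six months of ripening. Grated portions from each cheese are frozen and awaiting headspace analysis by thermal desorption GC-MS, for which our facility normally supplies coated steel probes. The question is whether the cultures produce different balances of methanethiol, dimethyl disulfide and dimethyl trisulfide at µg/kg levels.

Steel-cored probes, including carbon-containing ones, can miss methanethiol and may exaggerate polysulfides, distorting this balance. We will instead suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of unstirred cheese with internal standard in a sealed 20 mL vial. After about 150 minutes at 40 °C, both will be desorbed together and quantified against standards in cheese. The approach comes from fruit, and laboratories' experiences vary, so we will first spike methanethiol alone near 10 µg/kg, checking that it appears without raising either polysulfide.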